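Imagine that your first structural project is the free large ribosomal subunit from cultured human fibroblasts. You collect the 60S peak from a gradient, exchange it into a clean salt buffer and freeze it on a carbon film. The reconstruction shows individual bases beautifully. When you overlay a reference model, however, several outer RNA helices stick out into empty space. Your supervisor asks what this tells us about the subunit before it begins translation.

A ribosomal subunit can keep an excellent core while its surface is damaged. Even 2 Å resolution on continuous carbon therefore tells you little about whether those helices survived preparation.

What might have harmed them? We usually remove sucrose because it lowers contrast, yet free subunits deprived of it can fray and stick together. It may protect them at interfaces, although the mechanism is uncertain and the evidence is limited to a little work on human 60S.

So tell your supervisor that you need another preparation. This time, keep 12% sucrose in the concentrator. If your fractions contain 22%, add five volumes of buffer containing 10%, and concentrate to around 2 µM. When you are ready to plunge, dilute tenfold with buffer lacking sucrose. You now have 200 nM particles in 1.2%, a starting point that you should vary while checking contrast and aggregation.

Give each reconstruction the same number of particles, filter to roughly 6 Å, and look again. Helices that come back were probably disturbed by your handling. Those that remain faint may really move.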